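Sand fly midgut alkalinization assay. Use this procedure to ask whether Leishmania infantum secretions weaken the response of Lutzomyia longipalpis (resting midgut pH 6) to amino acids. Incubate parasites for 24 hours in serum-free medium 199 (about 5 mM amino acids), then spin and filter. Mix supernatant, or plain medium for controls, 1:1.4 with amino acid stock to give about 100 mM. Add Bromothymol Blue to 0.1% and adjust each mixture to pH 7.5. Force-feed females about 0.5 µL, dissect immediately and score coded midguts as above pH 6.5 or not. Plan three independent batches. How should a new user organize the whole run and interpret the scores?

I'll start with what medium 199 brings along. It makes up about 42% of each mixture, so it contributes roughly 2 mM amino acids against 100 mM overall. Even complete consumption by the parasites would barely change the stimulus. Its salts and glucose are diluted in both arms, and any phenol red is roughly a hundredfold less concentrated than the Bromothymol Blue. The dye's own acidity and acids released by the parasites are neutralised by the final pH adjustment.

Buffering deserves more thought, since the meal enters already above the scoring threshold. A blue gut could simply mean that the fly has not yet acidified it. However, the midgut actively restores its resting pH, and most amino acids buffer weakly between 6.5 and 7.5. Bicarbonate or HEPES would add resistance, but a false treatment effect requires substantially different buffering between arms. I think that is unlikely with matched medium, and titrating both mixtures to pH 6.5 would check it.

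I would incubate parasite-free medium alongside each culture, confirm parasite viability, and spin and filter both identically. Mix one part with 1.4 parts of roughly 170 mM amino acid stock, add dye, and adjust to pH 7.5 just before use, keeping tubes capped against carbon dioxide loss. Code the mixtures and alternate them among similarly aged, starved females. Dissect each immediately in unbuffered saline, scoring the same midgut region against dye standards and excluding ruptured or unfilled guts. Include medium without added amino acids to confirm that guts return to yellow within that interval.

The comparison is sound. Control guts should mostly score above 6.5, and a consistently smaller proportion with supernatant across the three batches would indicate that parasite-released material weakens amino acid-driven alkalinization. Similar proportions would mean no detectable effect at this dose and threshold.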